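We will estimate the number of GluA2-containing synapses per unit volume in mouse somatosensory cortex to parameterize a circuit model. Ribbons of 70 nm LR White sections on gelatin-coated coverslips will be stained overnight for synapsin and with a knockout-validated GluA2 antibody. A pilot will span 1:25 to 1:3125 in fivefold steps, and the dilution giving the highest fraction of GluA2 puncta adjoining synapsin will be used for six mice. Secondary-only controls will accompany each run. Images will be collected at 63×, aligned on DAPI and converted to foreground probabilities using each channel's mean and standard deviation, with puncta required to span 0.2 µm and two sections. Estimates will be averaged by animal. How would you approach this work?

A density estimate depends on detecting nearly every eligible synapse while admitting few false ones. Cortex contains roughly one synapse per cubic micrometre, so even a small stack supplies thousands. A postsynaptic density roughly 300 nm wide usually crosses several 70 nm sections, making the size rule reasonable, although some small or face-on synapses will be lost. Overnight staining allows ample time to reach surface epitopes, and knockout validation and secondary-only controls address the main sources of false signal.

The tighter limit is the number of labels per synapse. A synapse holds perhaps tens of AMPA receptors, of which only a few are exposed and recognizable on each resin surface. Suppose, for illustration, that each section of a synapse spanning three sections has an 80 percent chance of detectable labelling. About 77 percent of such synapses would then appear in two consecutive sections. If dilution lowers that chance to 30 percent, only about 15 percent would pass.

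The pilot's selection rule cannot see this loss. The fraction of GluA2 puncta adjoining synapsin measures how trustworthy the detected puncta are, and it can rise with dilution as background disappears and only receptor-rich synapses remain. A dilution giving 0.15 paired puncta per cubic micrometre at 90 percent apposition would beat one giving 0.6 at 70 percent, despite finding a quarter as many. Such a difference is plausible across a 125-fold range. Scaling by each channel's mean and standard deviation cannot restore unlabelled synapses, and all six mice would share the bias.

The present rule therefore carries a substantial risk of undercounting, and one change is advisable with fairly high confidence. Choose the dilution at which synapsin-paired GluA2 puncta per unit volume reach a plateau, after subtracting chance pairings estimated by shifting one channel. The rest can proceed as planned, with the density treated as a lower bound if no plateau appears.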